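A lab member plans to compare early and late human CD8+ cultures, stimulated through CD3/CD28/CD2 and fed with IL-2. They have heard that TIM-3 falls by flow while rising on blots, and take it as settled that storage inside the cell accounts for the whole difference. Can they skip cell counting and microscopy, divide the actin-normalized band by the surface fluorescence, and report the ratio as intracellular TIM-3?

Do not use that ratio as a measure of intracellular protein. Surface TIM-3 does fall between days 4 and 14 while actin-normalized total rises, and late effectors do hold a larger share inside. However, location need not explain the whole gap. The assays also differ in antibody, protein state and denominator. If late cells contain less actin, for instance, the ratio could grow with no change in where TIM-3 sits.

1. **Count and split each donor's cells at every harvest.** Both assays must describe the same population, and the count provides a denominator that does not depend on actin.
2. **Stain one aliquot intact.** Use PE-conjugated F38-2E2 at 5 µL per test for 30 minutes on ice. Record forward scatter, because it helps reveal a change in size.
3. **Blot equal cell numbers from the other with D5D5R.** Express the band per cell and per β-actin. This is the essential step, as it separates a change in TIM-3 from a change in the loading control.
4. **Compare directions.** Falling surface signal with a steady or rising total per cell means the stain is not tracking total expression. If the two move together, the stain gives the right direction. An increase seen only per actin is produced by normalization.
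5. **Image the cells if surface and per-cell total diverge.** Neither assay shows the internal pool directly. Fix in 2% paraformaldehyde, permeabilize for 5 minutes in 0.1% Triton, and block for 30 minutes in 1% FBS. Apply unconjugated F38-2E2 and then a fluorescent secondary matched to its isotype, each at 1 µg/mL for 30 minutes, and examine by confocal microscopy.
6. **Keep the results apart.** A single ratio hides which quantity changed. Enter surface signal, total per cell and total per actin in separate columns, and use the images to describe location.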